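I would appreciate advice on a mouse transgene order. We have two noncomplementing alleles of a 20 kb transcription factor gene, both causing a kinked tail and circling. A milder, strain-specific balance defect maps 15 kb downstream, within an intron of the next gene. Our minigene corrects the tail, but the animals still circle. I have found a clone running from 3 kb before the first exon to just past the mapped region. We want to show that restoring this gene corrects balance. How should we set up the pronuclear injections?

I would start with far more DNA on both sides. Your map identifies where the strains differ. Enhancers that are identical between them could be equally essential and much farther away, including upstream, where your clone has almost nothing. Correction of the tail alone is a further reason to suspect distant regulation.

1. Check that your alleles fail to complement for circling specifically. That keeps a negative rescue interpretable.
2. Select a span reaching well past both ends of the gene and containing the entire neighbor that holds the interval. The working figure of 25–40 kb per side comes from just one nematode locus and is not a demonstrated minimum. Mammalian enhancers can lie hundreds of kilobases away, so take more wherever possible.
3. Use a well-centered BAC if one covers that span. Otherwise, co-inject overlapping BACs, which can recombine in the zygote, or join them beforehand by recombineering. Follow your facility's BAC concentration, and verify that founders carry the full region intact.
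4. Compare the full span with the minigene, each component clone alone and nontransgenic mutant littermates. If you use a marker, include a marker-only control.
5. Establish at least three independent lines per construct on the mutant background, and assay each at least three times. Record balance and tail shape separately, since a straight tail says nothing about expression in the inner ear or brain.
6. If only the full span corrects circling, cut back one end at a time. Also test a version with your gene disrupted, because an extra copy of the neighbor could be responsible.
7. If circling persists, check for silencing and widen the region before abandoning the gene.

Success would not by itself prove that distant enhancers exist, since long flanks may simply protect expression. Meanwhile, avoid using the minigene's expression pattern to decide which cells control balance.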